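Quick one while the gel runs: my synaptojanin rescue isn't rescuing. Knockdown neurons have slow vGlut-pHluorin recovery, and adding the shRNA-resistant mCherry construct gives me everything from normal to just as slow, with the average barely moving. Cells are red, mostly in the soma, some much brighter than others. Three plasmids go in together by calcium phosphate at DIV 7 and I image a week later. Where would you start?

I'd start with expression level, since too little synaptojanin won't rescue and too much can itself disturb endocytosis. Plot recovery time against mCherry brightness in your existing cells.

1. If only dim or intermediate cells rescue, use less rescue DNA (try a third and a tenth) or a synapsin promoter. If only bright ones do, use more.
2. If somatic brightness predicts nothing, check the boutons you recorded, since a red soma doesn't guarantee synaptic protein. Stain for synaptojanin, and confirm that the construct is the intact 145 kDa isoform.
3. If bouton levels look right, the normal cells may have missed the shRNA. Put the hairpin and pHluorin on one plasmid.

Fix your brightness window before the next run. If rescue stays patchy, lentivirus gives more even expression, size permitting.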